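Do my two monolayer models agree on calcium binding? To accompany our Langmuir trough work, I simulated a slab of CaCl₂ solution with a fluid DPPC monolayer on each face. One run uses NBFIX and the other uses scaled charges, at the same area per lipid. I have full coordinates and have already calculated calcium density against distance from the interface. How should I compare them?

Most people would overlay those density curves, but they can match while binding differs greatly. NBFIX discourages calcium from touching phosphatidylcholine, yet hydrated ions can linger at the same depth among the wet headgroups.

Instead, count ions within 0.325 nm of any phosphate or carbonyl oxygen, taking each ion once per frame. Confirm that cutoff against the first Ca–O radial distribution minimum. Average, divide by the lipids in both monolayers, and plot against bulk concentration, which is 55.5 M times the calcium-to-water ratio at the slab's centre.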